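Picture a band near 140 kilodaltons on a blot of HIV envelope protein. It is probably the uncut precursor, yet antibodies that strongly stain one of its subunits, once cut free, can leave it blank. The reason is unknown, and the band ends up with the wrong name.

Now picture a mixed culture of rat brain cells. The lectin IB4 shows you the round microglia beautifully, but can barely reveal the branched ones, so you undercount. In each case, success with one form persuades you that you can see them all.

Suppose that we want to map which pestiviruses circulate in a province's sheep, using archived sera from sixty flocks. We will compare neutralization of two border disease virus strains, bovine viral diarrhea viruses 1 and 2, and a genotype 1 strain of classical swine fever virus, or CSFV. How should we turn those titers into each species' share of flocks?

Ask first what feeds each category. If a varied category has just one probe, members that fit it badly get counted elsewhere. Our genotype 1 strain is the lectin, and flocks exposed to a CSFV relative may be the branched cells. Worse, like that band, they acquire another identity.

Analogy can't tell you which identity. That comes from observation, so far rather limited: sheep infected with a CSFV-related ovine pestivirus tend to neutralize border disease virus better than genotype 1 CSFV, but genotype 2 far better than either. Your map would exaggerate border disease and could omit the other virus altogether.

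So you cannot let one strain represent CSFV. Test from the beginning with two genotype 2 strains as well, and ideally the ovine virus. For each serum, take the highest endpoint within each species, and divide the leader by the runner-up. Assign a flock only when its animals agree on a lead of at least fourfold. Map genotype 2 leaders as suspected CSFV-related infections, and refer them to the veterinary authority to exclude swine fever.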